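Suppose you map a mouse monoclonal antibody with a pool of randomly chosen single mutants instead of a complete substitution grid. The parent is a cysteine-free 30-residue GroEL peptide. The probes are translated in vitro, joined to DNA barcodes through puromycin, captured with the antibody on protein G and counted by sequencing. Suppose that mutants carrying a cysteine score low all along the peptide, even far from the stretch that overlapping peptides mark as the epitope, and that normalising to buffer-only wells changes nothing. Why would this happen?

Withhold any contact call that rests on cysteine alone, and require several chemically different substitutions to agree. In this assay, adding one cysteine to a cysteine-free peptide can lower enrichment wherever it sits. Other flanking changes can shift scores widely, but without a consistent direction by amino acid.

The cause is unsettled. Disulfides may form, or poorer translation or other thiol reactions may leave fewer barcodes carrying usable peptide. Buffer-only wells correct for barcode abundance and do not remove the loss.

If your conclusion depends on these mutants, compare cysteine with serine, alanine and wild type at about five positions well outside the epitope, in triplicate. Analyse cysteine normally if it behaves like the others. If it is consistently lower or higher, exclude it from contact calls.

If you need the signal back, first try reducing and thiol-capping the probes, removing the reagents before adding antibody and running untreated probes alongside. Rescue would implicate thiol chemistry. Otherwise, check probe yield and binding to synthetic peptides. Where your random pool offers only a cysteine mutant, leave that position unassigned until you have tested other substitutions.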